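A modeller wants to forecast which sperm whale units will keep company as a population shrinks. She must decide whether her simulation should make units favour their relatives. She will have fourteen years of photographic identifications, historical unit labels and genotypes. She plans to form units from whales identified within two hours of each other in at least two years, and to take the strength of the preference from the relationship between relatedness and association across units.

**1. What could her units conceal?**

They could conceal mergers or subdivisions, because the rule never counts time apart. Merging units can qualify as one years before they are nearly inseparable, which would erase the very relationship she wants to model. This is known from one declining Eastern Caribbean population, and its prevalence is unsettled.

**2. How should she check?**

She should keep historical labels and examine each year. Using subsets from those labels or another year's association network, she compares same-day identification rates within and between subsets, excluding mother–calf pairs. Much lower rates between them reveal a gap, but cannot distinguish separation from partial photography of a dispersed unit. For steady convergence, keeping both labels and dating the merger is workable. For a persistent gap, labelled subsets are the first thing to try.

**3. What should enter the simulation?**

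One closely related, merging pair can supply most of a weak kinship trend. She should estimate the preference pooled, split, and without that pair. If it disappears without them, she should not build in a general preference for kin on this evidence.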